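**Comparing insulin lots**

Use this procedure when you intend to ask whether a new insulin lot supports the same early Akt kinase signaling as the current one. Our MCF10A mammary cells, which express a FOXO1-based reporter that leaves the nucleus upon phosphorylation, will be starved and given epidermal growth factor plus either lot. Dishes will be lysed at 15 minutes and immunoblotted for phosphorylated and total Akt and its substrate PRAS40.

In starved MCF10A cells given this mixture, the FOXO1 reporter's location becomes an Akt-specific readout only after about an hour. This assay measures phosphorylation by blot, so that restriction does not apply.

1. Lyse on ice with phosphatase inhibitors, to preserve phosphorylation.
2. Divide each phosphorylated signal by its total protein signal, to correct for the amount loaded.
3. Compare the lots at 15 minutes as planned, because the reporter's movement contributes nothing to these values.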